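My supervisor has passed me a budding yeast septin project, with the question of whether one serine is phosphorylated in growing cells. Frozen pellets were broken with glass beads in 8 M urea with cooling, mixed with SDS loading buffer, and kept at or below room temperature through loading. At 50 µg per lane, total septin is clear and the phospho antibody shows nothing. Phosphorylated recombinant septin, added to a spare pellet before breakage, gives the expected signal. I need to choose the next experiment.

The natural first move is to enrich the septin, and I think that is right. I would hesitate if these cells had been heated in SDS, since that can silence a phospho antibody while leaving the total band intact. In that case I would first compare against unheated bead lysis. But these samples were already prepared with beads and never heated, and the added standard came through the whole procedure. There is no hot step to investigate.

The modified form may simply be rare or absent under these conditions. I will scale up, dilute the urea to a level the capture antibody tolerates using cold buffer with phosphatase and protease inhibitors, and immunoprecipitate total septin. Then I will probe input and eluate with both antibodies, carrying a spiked sample along to follow recovery. A viable alanine mutant will provide the specificity control.

If that is still blank, I will try synchronized cells, because a brief cell-cycle event would be diluted in a mixed population. Until then, my report will say that phosphorylation was not detected in whole extracts.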